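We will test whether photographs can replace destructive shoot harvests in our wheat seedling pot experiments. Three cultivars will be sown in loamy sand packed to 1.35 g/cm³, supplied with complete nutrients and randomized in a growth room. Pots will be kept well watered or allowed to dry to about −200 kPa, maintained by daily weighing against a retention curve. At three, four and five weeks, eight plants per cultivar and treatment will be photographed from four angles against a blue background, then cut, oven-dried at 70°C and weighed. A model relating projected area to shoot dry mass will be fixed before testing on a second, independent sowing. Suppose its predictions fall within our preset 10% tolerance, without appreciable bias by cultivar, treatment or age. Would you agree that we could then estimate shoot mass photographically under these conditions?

A photograph records the outline of a shoot, so it predicts dry mass only while the mass behind each unit of visible area stays predictable. Several things in your experiment could disturb that relationship, and the issue is whether any could do so while still passing your test.

Drought is the most obvious candidate. Plants at about −200 kPa may roll their leaves or build denser tissue, making them heavier than they look. Older plants hide more leaf behind other leaves as they tiller, and cultivars differ in posture and leaf thickness. Four viewing angles reduce the overlap problem without removing it. However, each of these effects would appear as bias by treatment, age or cultivar, and you are supposing that none is appreciable. Water status also varies between daily waterings, but if that mattered much under your imaging routine, it should have enlarged the prediction errors.

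The image could also include things other than shoot, such as soil, shadows or pot rims. The blue background makes separation straightforward, and the balance shares none of those errors, because oven-dried mass is an independent physical measurement. Uneven moisture in the pots might affect how you describe the drought, but it would not undermine the comparison between each plant's photograph and its own weight.

If area carried little information about mass, a pooled correlation could still look impressive simply because older plants are bigger. Your test is much harder to pass by accident, since a model fixed beforehand must predict a separate sowing within 10%, without systematic error across the groups you intend to compare. Overfitting or a peculiarity of the first sowing should be exposed there.

Given that result, I would agree, and I would go ahead as planned. I am confident that the risk of being misled is low when estimating shoot dry mass to your stated tolerance for these three cultivars, at three to five weeks, under these growth and watering conditions.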